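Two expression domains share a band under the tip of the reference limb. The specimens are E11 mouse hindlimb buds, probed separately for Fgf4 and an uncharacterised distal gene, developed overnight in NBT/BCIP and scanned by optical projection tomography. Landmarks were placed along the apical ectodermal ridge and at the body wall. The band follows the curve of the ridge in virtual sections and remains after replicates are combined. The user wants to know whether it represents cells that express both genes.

The likely cause is ridge signal mapped into the wrong tissue. Open the original autofluorescence scans of the Fgf4 buds and look for a notch or missing rim where the stain is darkest. If you find one, registration was working without its main guide. Losing the ridge does not open a gap between domains, as intuition suggests. It sends ridge signal into the mesenchyme, probably through both poor landmarks and limited resolution. Agreement among replicates is no reassurance when all were stained alike.

To correct the problem, work through these steps.

1. Replace NBT/BCIP for Fgf4 with fluorescent tyramide amplification driven by a peroxidase-linked antibody. Keep glutaraldehyde out of these samples to hold down background. Restoring a visible ridge matters most.
2. Stop the other probe's reaction at several trial times, scan the buds, and adopt a time that shows expression with the anatomy unbroken.
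3. Use an unstained E11 reference whose autofluorescence has been boosted by fixation in 4% paraformaldehyde and 0.2% glutaraldehyde.
4. Landmark the ridge, the flank junction and proportionally spaced axial positions. Check the anatomical thin-plate spline fit before warping expression with it.
5. Pool about four or more buds for the new gene, voxel by voxel. Choose the median to suppress outliers. The mean reveals a wider extent but is swayed by dark buds.
6. Run a control pair known to lie on opposite sides of the ridge boundary. If your band is about as deep as their overlap, report it as unresolved.
7. Examine unwarped scans, sections or a double-labelled bud. The new gene may truly be expressed in both layers.

Expect the band to narrow without necessarily vanishing. The improvement has only qualitative support, and no warped map reliably assigns signal to such thin neighbouring layers. If restaining is impossible, report the broad domains and mark the band as a probable artefact.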